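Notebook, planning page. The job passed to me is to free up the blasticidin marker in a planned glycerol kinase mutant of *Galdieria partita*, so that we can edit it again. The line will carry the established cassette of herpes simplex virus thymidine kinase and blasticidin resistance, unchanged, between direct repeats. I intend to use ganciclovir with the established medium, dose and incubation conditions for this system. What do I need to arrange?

I remember that ganciclovir barely holds back *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1 when the kinase is fused to a chloramphenicol resistance enzyme, which is why that system uses 5-fluoro-2′-deoxyuridine. But I will have the very species, cassette and conditions in which ganciclovir does work. Whichever of those factors lies behind the Ha1 trouble, I am changing none of them, so a pilot would add nothing. I will drop blasticidin, select with ganciclovir as usual, isolate survivors and confirm excision by routine PCR before the next edit.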